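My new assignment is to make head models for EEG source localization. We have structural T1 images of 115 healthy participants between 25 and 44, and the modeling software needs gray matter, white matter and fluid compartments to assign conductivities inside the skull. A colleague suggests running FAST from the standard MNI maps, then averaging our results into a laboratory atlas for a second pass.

If cortex gets labeled white matter, I'll assign it the wrong conductivity. MNI seeding can cause that mislabeling, and an atlas made from seeded results would hand some of it on. My atlas should come from segmentations run with no priors, warped to ten-year age templates and averaged per tissue. I'll register the matching set to each head and rerun FAST with `-A`, `-a` and `-P`, so it guides both initialization and final classification. Whether localization improves is untested, but I can check the compartments against manual outlines.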